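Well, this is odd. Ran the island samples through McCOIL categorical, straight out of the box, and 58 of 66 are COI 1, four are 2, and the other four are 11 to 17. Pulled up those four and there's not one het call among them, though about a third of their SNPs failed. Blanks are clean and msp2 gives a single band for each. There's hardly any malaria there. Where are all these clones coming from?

Those clones almost certainly aren't real. The default maxCOI of 25 is too generous for your island. At low transmission, it can let samples with no hets get very high estimates, especially when many SNPs fail. Why is uncertain, but poorly estimated allele frequencies or surviving SNPs that barely vary may leave the count unconstrained.

- Look for very wide credible intervals, then rerun with maxCOI at the highest count local msp2 typing supports, perhaps 4, and M0 within it. Try 10 too. If those four estimates follow the ceiling, they're artifacts.
- The chains could also be stuck near the default starting COI of 15. Try M0 at 2 and 50,000 iterations.
- Check that failed calls are coded as -1 in the actual input matrix, since 0.5 means het.

Exclude samples missing over 20% of SNPs, and report these four separately as probably monoclonal, supported by msp2. Regenotype them only if you need their barcodes.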